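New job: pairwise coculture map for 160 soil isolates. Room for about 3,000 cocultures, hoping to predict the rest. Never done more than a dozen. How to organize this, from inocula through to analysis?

I'd test every isolate against a shared panel of about 12 partners, because common partners make the rest of your 12,720 pairs easier to predict. Spend roughly 300 cultures piloting all pairs of 25 diverse isolates, and pick the 12 with the strongest, least redundant patterns. Allow 1,700 to complete that panel, 400 for random test pairs, and 600 for repeats and follow-up.

First purify, identify by 16S, and freeze single-use glycerol plates with asymmetric blanks to reveal rotations. Grow inocula in R2A broth at 25°C for two days, then adjust to an OD600 of 0.1.

Spot 2 µL of each partner about 5 mm apart on R2A agar, one pair per well in 12-well plates, and photograph on days 2, 4 and 7. This measures both partners without labels. Randomize positions and include monocultures and a few standard pairs in every batch of about 300. Mixed liquid culture is better for studying coexistence, but needs colony counts or sequencing.

Score each direction separately as the log ratio of colony area with a partner to area alone. Try a random forest using panel profiles, taxonomy and growth rate, and check that it beats isolate averages on the untouched test pairs. If it doesn't, use the follow-up allowance to measure the most interesting group completely.

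Look for swarmers early, since they may need 2% agar.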